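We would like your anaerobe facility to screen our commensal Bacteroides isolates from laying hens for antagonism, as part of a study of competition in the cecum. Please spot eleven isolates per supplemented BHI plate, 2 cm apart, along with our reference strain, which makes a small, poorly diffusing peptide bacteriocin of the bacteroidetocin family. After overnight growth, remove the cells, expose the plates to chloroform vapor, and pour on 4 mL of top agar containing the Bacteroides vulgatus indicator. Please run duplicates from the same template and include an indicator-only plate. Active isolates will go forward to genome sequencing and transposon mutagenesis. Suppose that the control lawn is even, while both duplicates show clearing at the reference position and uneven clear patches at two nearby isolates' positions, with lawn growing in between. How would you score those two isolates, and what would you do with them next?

The even control lawn tells me that the indicator was healthy and that the top agar was not too hot. It also argues against residual chloroform, provided that plate was exposed too. But it carried no producer, so it cannot tell me where the inhibitor on the test plates came from.

Lawn growing between the clearings makes simple diffusion from the reference unlikely, since that should give one continuous zone. At first this seems to favor three independent producers. However, a poorly diffusing peptide stays concentrated near the surface where it was made, and I would expect it to survive chloroform. We then run 4 mL of liquid across that surface. Before it sets, the top agar could pick up peptide, or dead cells carrying it, and leave it a few centimeters away. Wiping off the growth could do the same. Once moved, the peptide would again stay put, allowing lawn to grow in between.

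That would fit both the uneven shapes and the closeness to the reference. An isolate secreting its own inhibitor should usually give a fairly round zone centered on its spot. The match to two isolate positions does count in favor of real activity, but with twelve spots on a plate, a stray patch can easily overlap one, and the residue of a removed spot may catch drifting material. The duplicates help less than they seem to, because they share the same neighbors and were probably wiped and poured in the same way.

I also wonder about acid production or nutrient depletion under those spots, though either should follow the outline of the growth, with no reason to favor the reference's neighbors. Carryover is my leading explanation, but I am only moderately confident, and weak production remains possible. A mistake would be costly, since you could screen a whole transposon library for loss of an activity that the isolate never had.

I would score both isolates as unresolved and hold them back from sequencing and mutagenesis. I would repeat the same assay in duplicate with each isolate alone on its plate, keeping the reference on a separate plate. An isolate that again clears the lawn over its own spot goes forward, and one that does not is scored negative under these conditions.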